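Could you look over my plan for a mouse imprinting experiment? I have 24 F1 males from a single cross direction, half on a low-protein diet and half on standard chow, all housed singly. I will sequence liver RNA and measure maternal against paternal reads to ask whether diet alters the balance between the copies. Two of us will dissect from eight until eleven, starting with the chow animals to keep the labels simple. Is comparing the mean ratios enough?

Change the dissection schedule first, because yours makes diet inseparable from time of day. Liver expression follows the clock, and the two parental copies need not follow it equally. Dividing one by the other leaves that unequal response in your data. I cannot say how large it will be in a controlled animal room, but this plan lets you check.

Form twelve pairs of neighbouring cages, with one mouse from each diet per pair, and group the pairs into blocks. Give each dissector whole pairs, randomising which mouse goes first. Note the sequence, clock time, dissector and rack position.

For each gene, fit log2(maternal/paternal) = diet + block + dissector + order within dissector, weighting by precision. A cubic in order is the usual starting point, but with twelve mice apiece I would simplify it to a line.

Count the genes responding to order as well as to diet, and compare diet estimates with and without order. If any tissue has already been taken one diet after the other, treat that comparison as confounded and repeat it.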